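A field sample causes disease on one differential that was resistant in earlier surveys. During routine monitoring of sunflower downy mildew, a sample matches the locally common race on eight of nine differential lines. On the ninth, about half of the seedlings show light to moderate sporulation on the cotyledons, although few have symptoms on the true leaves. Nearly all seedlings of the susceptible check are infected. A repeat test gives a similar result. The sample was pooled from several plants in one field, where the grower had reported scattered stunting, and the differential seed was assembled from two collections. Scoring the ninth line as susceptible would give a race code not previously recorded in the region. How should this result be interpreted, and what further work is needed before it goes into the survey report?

Treat this as the common race with an unresolved reaction on the ninth differential, and don't assign a new code yet. Sporulation largely confined to cotyledons occurs in some resistant sunflower lines, particularly under heavy inoculum, so that is my best bet. Systemic infection with sporulation on true leaves is the convincing sign of susceptibility.

The alternatives are impure differential seed, given the two collections, or a virulent minority in the pooled sample. Repeating with the same materials cannot separate these, and scattered stunting fits any race.

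First, test the two seed collections separately, alongside authenticated seed, against both the field sample and a reference isolate of the common race. Use 30 to 40 seedlings per combination, a counted standard inoculum and a susceptible check. Score cotyledons and true leaves separately at about two weeks and again a week later. Similar cotyledon sporulation with the reference isolate indicates the line's normal response, while systemic infection in only one collection indicates a seed problem.

Also collect sporangia from the ninth line, preferably from true leaves, increase them and reinoculate that line. If nearly all authenticated seedlings become systemically infected, make single-sporangium isolates, retest all nine differentials and have a second laboratory confirm the race. Keep some original sample frozen. If the report is due first, give the counts and mark the reaction as awaiting confirmation.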